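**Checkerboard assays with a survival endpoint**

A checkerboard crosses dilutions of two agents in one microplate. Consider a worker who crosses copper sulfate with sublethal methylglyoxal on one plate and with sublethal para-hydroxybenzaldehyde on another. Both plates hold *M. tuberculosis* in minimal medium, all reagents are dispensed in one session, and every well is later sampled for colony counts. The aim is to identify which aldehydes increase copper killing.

A concentration grid tests only one order of addition, and changing that order can reverse the answer. Simultaneous dosing reveals sensitization by methylglyoxal but can make para-hydroxybenzaldehyde look protective. Pretreatment reveals sensitization by para-hydroxybenzaldehyde but makes methylglyoxal protective.

Prepare two grids per aldehyde, adding it 24 hours before copper in one and alongside copper in the other. Using each grid's own time-matched controls, score wells as log10(combination / aldehyde only) − log10(copper only / untreated). Scores below zero indicate sensitization under that schedule. Evidence for protection is only qualitative, so replicate positive scores before interpreting them.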